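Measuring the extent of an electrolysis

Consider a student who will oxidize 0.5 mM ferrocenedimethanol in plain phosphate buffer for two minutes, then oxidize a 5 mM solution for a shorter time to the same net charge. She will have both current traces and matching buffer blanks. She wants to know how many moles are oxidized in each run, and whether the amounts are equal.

These solutions contain neither cells nor polymer, and the quantity sought is the oxidation itself. Charge misleads when it stands in for cell-laden gel: around live E. coli in thiolated PEG, 0.5–2 mM mediator traps far fewer cells than 5 mM at equal charge. Nothing is being trapped here, so Faraday's law answers the question directly.

Integrate each current trace and subtract the blank's charge over the same duration. Then calculate n = Q/F for this one-electron oxidation, with F = 96,485 C/mol. Equal corrected charges mean equal amounts oxidized, so she should proceed as planned.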